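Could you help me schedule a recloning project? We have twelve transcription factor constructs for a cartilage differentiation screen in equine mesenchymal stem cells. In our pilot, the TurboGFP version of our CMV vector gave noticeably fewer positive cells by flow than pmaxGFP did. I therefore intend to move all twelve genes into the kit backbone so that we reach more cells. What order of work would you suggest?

The fraction scored positive depends on how brightly each cell glows. TurboGFP generally yields less signal than its relative in pmaxGFP, so your pilot may show an advantage that your transcription factors would never inherit.

Build just one plasmid first, placing your TurboGFP and its translation start context in the kit backbone. Compare it with your pilot vector in the equine cells, using equimolar DNA on several days, since the reporter penalty is poorly characterized. If they tie, keep your twelve constructs. If yours still lags, test its promoter and intron before moving everything.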